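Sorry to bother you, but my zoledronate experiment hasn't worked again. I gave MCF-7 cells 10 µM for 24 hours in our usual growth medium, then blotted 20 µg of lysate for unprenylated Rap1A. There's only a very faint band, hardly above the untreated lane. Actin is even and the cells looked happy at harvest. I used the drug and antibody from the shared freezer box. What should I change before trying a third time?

My best bet is too little exposure. Zoledronate enters MCF-7 cells inefficiently, mainly by fluid-phase endocytosis, so a faint band after 10 µM for 24 hours doesn't mean you did anything wrong.

1. Raise the dose and time. Try 0, 10, 30 and 100 µM for 48 hours, starting at about 40% confluence. Collect any floating cells too, and load 30 to 40 µg.

2. Add a positive control. Simvastatin or lovastatin at 10 µM for 24 hours should give a clear band at about 21 kDa.

3. Check the antibody's datasheet. It must prefer unprenylated Rap1A, because a total Rap1 antibody will show little change even when the drug works.

4. Use fresh zoledronate, since the shared stock's history is uncertain. Make it in water or calcium-free PBS as the supplier directs, as it dissolves poorly in DMSO.

If the statin works but 100 µM zoledronate doesn't, suspect the drug or its uptake, and test it on a sensitive macrophage line such as J774. If neither works, suspect the antibody or transfer. You can then fall back on HDJ2, which runs slightly higher when unfarnesylated.

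Once you get a strong band, freeze aliquots of that lysate as a control for future blots.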